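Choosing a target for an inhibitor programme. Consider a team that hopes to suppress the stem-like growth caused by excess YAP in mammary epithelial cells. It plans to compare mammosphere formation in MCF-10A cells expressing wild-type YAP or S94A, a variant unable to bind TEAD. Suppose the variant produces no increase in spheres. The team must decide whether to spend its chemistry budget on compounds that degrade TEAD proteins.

A degrader removes TEAD and leaves YAP unaltered, so the supporting experiment should do the same. Mutating YAP is a different intervention. S94A weakens association with serum response factor as well as abolishing TEAD binding, and its inactivity shows only that the altered region is necessary.

Here the two interventions give opposite answers. In MCF-10A cells, S94A induces neither mammospheres nor IL6, but depleting TEAD under wild-type YAP increases both. The rise is not universal, as knockdown has little effect on spheres in Ras-transformed MCF-10A cells.

The team should therefore knock down TEAD1, TEAD3 and TEAD4 together in its own wild-type YAP cells and compare them with cells given control shRNA. The same pair of treatments without added YAP reveals any baseline shift. Falling CYR61 and ANKRD1 confirm reduced TEAD activity, but the spheres must be counted directly, since these genes can fall while sphere numbers climb.

If YAP goes on inducing spheres after verified depletion, the team should decline to fund degraders on the basis of the mutant.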